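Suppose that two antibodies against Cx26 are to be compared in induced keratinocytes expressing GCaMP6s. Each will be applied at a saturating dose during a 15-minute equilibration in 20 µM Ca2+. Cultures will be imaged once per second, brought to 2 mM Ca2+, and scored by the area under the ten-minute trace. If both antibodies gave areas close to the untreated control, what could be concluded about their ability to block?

Begin by asking what generates the quantity being scored. The area records a whole cellular response, although the equilibration suits just its first event, channel opening. A preparation that helps one stage of a process may disable a later one, and if the later stage provides most of the output, the range available for detecting inhibition shrinks.

In these cells, a spike within 20 seconds probably represents entry through hemichannels. A much broader wave follows and dominates the area. It may reflect intracellular amplification, although this is untested. Without it, the untreated control has little area for an antibody to remove, and a useful blocker might be discarded. Similar areas would therefore be inconclusive.

The particular fact to know is that starting at 20 µM Ca2+ can eliminate the wave seen from 60 µM. Gating curves give no warning of this. Equilibrate instead at 60 µM for 15 minutes at room temperature, and include uninduced cultures and 100 µM flufenamic acid. Since the threshold may differ between lines, try several starting concentrations and keep the one that best separates blocked from unblocked cultures. Before comparing antibodies, confirm that untreated traces contain the second peak at 2–3 minutes.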